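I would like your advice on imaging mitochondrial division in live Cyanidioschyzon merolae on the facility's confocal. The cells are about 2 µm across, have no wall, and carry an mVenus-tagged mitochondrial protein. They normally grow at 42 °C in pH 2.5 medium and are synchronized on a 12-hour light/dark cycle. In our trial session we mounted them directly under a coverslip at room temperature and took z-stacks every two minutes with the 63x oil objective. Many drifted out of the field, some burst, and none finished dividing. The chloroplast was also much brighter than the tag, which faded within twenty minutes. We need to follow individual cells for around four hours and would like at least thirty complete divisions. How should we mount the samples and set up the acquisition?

I would use a heated glass-bottom dish with the cells under a soft gel pad, and image much more gently. Room temperature probably stalled division, coverslip pressure burst the cells, and frequent stacks bleached the tag.

1. Preheat the enclosure and objective for at least an hour, aiming for 40 to 42 °C measured at the sample. An unheated oil objective cools the cells, so check its temperature rating with us and use oil suited to warm imaging.
2. Make a pad of about 1.5% low-melting agarose. Melt it at double strength in water, cool to about 45 °C, and mix with warm double-strength medium just before casting, because hot acid hydrolyzes agarose. Lay it gently over 2 µL of concentrated cells in a #1.5 dish and humidify the chamber. If cells still burst, try poly-L-lysine coated glass under liquid medium.
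3. Start around the beginning of the dark period, checking a sample of the culture for the rise in division. Choose large cells with constricting chloroplasts, since mitochondrial division follows.
4. Excite at 514 nm and collect roughly 520 to 560 nm, which excludes most chlorophyll emission. Collect chlorophyll simultaneously above 650 nm at low gain, and check bleed-through with untagged cells.
5. Begin with five slices 0.6 µm apart every five minutes, using the lowest usable laser power, fast scanning, pixels near 100 nm and a pinhole of 1.5 Airy units. Use hardware autofocus, and focus initially by transmitted light.
6. Follow 100 or so cells across six to ten positions, which gives you thirty divisions if a third complete. Spread this over at least two cultures.

Image one extra field only at the start and end. If those cells divide and the others don't, reduce the light dose. If neither group divides, check temperature, mounting and synchrony. Should bleaching persist, move to a spinning disk or sensitive widefield system.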